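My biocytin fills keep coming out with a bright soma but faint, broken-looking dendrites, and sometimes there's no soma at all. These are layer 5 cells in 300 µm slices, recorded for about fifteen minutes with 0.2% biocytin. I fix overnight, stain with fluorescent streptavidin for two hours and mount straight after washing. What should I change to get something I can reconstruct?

The faint dendrites most likely reflect poor streptavidin penetration, since two hours is too short for 300 µm slices. The missing somata have probably come away with the pipette.

- Change the staining first. After overnight fixation in 4% PFA, wash well and incubate in streptavidin at 1 to 2 µg/ml with 0.3 to 0.5% Triton for 48 hours at 4°C, rocking. Then wash for several hours.
- Withdraw the pipette slowly along its axis, watching the test pulse until an outside-out patch forms.
- Fill for 20 to 30 minutes with good access, then leave the slice in oxygenated ACSF for another 15 to 20 for diffusion. Try 0.4% biocytin if the tufts remain faint.
- Mount with the recorded side towards the coverslip and a 300 µm spacer to avoid crushing. A high-index mountant or clearing agent helps with deep branches.

A confocal stack of an existing slice should separate the causes. Fading with depth suggests penetration or scattering, while fading with distance from the soma suggests underfilling. Beading points to an unhealthy cell. Abrupt endings at the surface are cut branches, so choose cells at least 50 µm deep with the apical dendrite parallel to the surface.

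Your old slices may be salvageable if you unmount and restain them with Triton.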